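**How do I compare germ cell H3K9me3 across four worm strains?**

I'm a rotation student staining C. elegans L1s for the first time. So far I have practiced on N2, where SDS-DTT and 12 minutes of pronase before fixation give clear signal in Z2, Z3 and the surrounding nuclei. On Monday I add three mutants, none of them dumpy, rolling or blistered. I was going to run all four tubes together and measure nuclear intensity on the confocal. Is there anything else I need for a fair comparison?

**Best answer:** Yes, you need a dissecting microscope beside your tube rack, because your 12 minutes may not transfer. Normal body shape doesn't tell you how quickly a strain digests. Expect some to be done in about 7 minutes, others in 15–30, and occasionally one not even then. With a shared time, you could shred one mutant and leave another so impermeable that it seems to have lost H3K9me3.

Do a practice run of each, keeping pellet sizes alike. While digesting and needling, spot 1–2 µL from every tube onto a slide every few minutes. You're watching for an uptick in worm pieces and loose cells, which resemble dust at 100×. When a tube gets there, give it 900 µL L-15 with fetal bovine serum straight away, even if the others aren't ready. Jot down the time, but keep looking on later runs, since those ranges are just one lab's experience.

Don't interpret blank staining in a strain that's still whole after half an hour. For the rest, verify somatic staining, then average germ-to-nearest-somatic intensity ratios per worm, using single slices. That works provided your mutations don't alter somatic H3K9me3.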